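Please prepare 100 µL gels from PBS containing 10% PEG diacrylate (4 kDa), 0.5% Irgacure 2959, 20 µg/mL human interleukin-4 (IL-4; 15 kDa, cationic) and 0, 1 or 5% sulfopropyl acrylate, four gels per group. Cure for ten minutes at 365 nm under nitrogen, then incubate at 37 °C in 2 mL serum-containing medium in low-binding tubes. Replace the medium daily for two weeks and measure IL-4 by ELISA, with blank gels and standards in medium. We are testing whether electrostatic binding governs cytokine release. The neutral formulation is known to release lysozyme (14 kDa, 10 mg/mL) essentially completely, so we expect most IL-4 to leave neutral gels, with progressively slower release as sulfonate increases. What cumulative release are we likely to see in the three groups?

Each gel holds 2 µg of IL-4, so even 1% release into 2 mL gives 10 ng/mL, ample for ELISA. Serum and low-binding tubes limit adsorption, daily changes maintain a sink, and standards in medium cover matrix effects. Lysozyme is similarly sized and also cationic, so its escape argues against trapping by the mesh.

But lysozyme was loaded at 500 times the concentration, about 700 µM against 1.3 µM. Both face curing with roughly 22 mM initiator and 50 mM acrylate groups. If only 1% of the initiator cleaves, I get about 400 µM radicals, which is less than one per lysozyme but hundreds per IL-4. Most will react with acrylate, yet oxidation or grafting of just a few micromolar protein would be invisible with lysozyme and could consume all the IL-4. Damage might instead scale with protein concentration, but the lysozyme result cannot tell me that. There is no carrier protein to share the attack, and serum arrives only after curing.

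The ELISA also needs intact epitopes, so modified IL-4 could escape and still read as retained. Blank gels and fresh standards would not reveal this. Nor can I assume equal losses across groups, since 5% sulfopropyl acrylate adds about 200 mM acrylate and changes the curing chemistry.

I therefore expect low measured cumulative release in all three groups, plausibly a few percent or less even from neutral gels, although the amount is uncertain. Sulfonate may lower it further, but I could not separate binding from damage.

I will cure and wash the three formulations without IL-4, then load them by soaking. Because sulfonate should increase uptake, I will express release relative to each gel's load, measured by depletion of the soaking solution.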